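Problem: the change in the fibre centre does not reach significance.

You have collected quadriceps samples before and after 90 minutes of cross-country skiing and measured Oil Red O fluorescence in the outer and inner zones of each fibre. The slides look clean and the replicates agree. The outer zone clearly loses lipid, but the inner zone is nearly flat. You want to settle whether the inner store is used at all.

The usual response is to count more fibres and then declare the centre spared, but extra counting only makes a biased measurement more precise. Oil Red O can show half as many droplets as BODIPY 493/503, or fewer, and it overweights the edge. Depletion throughout a fibre can then look purely peripheral.

Change the stain first. Fix spare cryosections, label laminin and fibre type, and apply BODIPY for 20 minutes in the dark, keeping each skier's samples on one slide. Excite at 488 nm, note the emission window, and finish imaging within about a day.

Using common thresholds, compute 100 × stained area / zone area for at least 13 fibres per type per sample. Try outer zones of both 2 and 5 µm, and test the zone-by-time interaction. An inner loss exceeding your section-to-section variation suggests that the first stain missed it. Support for BODIPY is still modest, and electron microscopy offers an independent check.

If no tissue remains, report staining changes only and state that central depletion may have gone undetected.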